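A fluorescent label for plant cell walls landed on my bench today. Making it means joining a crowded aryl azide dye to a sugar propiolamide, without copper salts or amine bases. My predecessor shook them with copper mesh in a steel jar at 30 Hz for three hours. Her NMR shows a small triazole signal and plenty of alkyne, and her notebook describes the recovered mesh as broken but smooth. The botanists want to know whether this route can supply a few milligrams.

Her run cannot settle that. For a hindered pair, brief milling on mesh alone can understate the attainable yield severalfold. I want one equivalent of sodium ascorbate in the jar, even though the copper is already metallic, and I want 6–8 h of milling. Smooth fragments hint at poor activation, since ascorbate tends to leave mesh etched.

Once the dye has passed heat and impact checks and is free of sodium azide, an explosion hazard with copper or dichloromethane, I'll weigh out 0.025 mmol alkyne, 1.5 equiv dye and 5 mg ascorbate. Acid-rinsed, dried mesh goes in at eight times the alkyne's mass, followed by dichloromethane at 0.23 µL per milligram of all solids. I'll use a 1.5 mL jar with five 3 mm balls at 30 Hz.

Support for this recipe is thin, so a second jar will omit the ascorbate. Internal-standard NMR at 3, 6 and 8 h will show whether our dye benefits and whether conversion is still climbing. Then I can answer the botanists.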